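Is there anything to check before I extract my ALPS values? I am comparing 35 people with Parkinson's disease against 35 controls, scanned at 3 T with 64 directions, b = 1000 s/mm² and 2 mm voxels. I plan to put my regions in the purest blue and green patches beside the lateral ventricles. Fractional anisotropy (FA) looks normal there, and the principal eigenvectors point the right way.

**Best answer:** Voxels can pass all those checks and still contain left–right crossing fibres. These add to Dxx, the numerator of your index, and can inflate it by around a tenth. That rivals a disease effect, and it need not cancel, because patients and controls may have different amounts of crossing.

Draw on a map that exposes them:

1. Calculate λ2/λ3, the middle tensor eigenvalue over the smallest.
2. On a copy of the colour FA map, turn voxels above 1.8 black. Confirm on pilot scans that known crossings vanish and coherent tracts survive, then freeze the threshold.
3. With diagnoses hidden, pick the slice through the ventricle bodies that best separates blue from green.
4. Put a 2 × 2 voxel region in each band on each side, moving any that includes black voxels or lesions.

Report this alongside an independent conventional placement, expecting lower and usually tighter values. Some of that drop is built in, since λ2/λ3 resembles ALPS. The mask also misses sparse crossings and those shallower than about 50°.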